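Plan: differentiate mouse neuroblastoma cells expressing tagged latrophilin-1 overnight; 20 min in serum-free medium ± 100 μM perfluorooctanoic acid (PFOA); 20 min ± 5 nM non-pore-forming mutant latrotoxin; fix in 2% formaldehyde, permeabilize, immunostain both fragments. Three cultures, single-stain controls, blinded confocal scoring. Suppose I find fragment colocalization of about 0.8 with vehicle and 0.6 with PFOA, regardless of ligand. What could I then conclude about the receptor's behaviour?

Latrophilin-1 cleaves itself into an extracellular N-terminal fragment, which binds latrotoxin, and a membrane-spanning C-terminal fragment, which signals. The two associate noncovalently. Staining them separately gives high colocalization when they occupy the same sites, and lower values when they move apart by more than the confocal resolution, roughly 250 nm. Single-stain controls check for bleed-through, and blinding protects the scoring.

PFOA is a surfactant, so could the drop simply reflect damaged cells? That would require substantial injury within the 40 minutes of exposure. At 100 μM, or about 0.004%, PFOA is roughly a hundredfold or more below its critical micelle concentration, far too dilute to dissolve membranes. Killing cultured cells generally takes higher concentrations for many hours. Even without serum to bind it, general injury is an unlikely explanation here.

A fall from 0.8 to 0.6, consistent across the three cultures, therefore indicates that the fragments normally reside largely together and that PFOA causes them to redistribute partly apart. This supports dissociation of some receptors into fragments that can move independently. Considerable overlap remains, although the coefficient cannot be converted into a percentage of intact receptors.

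The mutant toxin, at 5 nM for 20 minutes, neither measurably separates the fragments nor restores their overlap in the presence of PFOA. The redistribution is thus partial, induced by PFOA and independent of this ligand.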